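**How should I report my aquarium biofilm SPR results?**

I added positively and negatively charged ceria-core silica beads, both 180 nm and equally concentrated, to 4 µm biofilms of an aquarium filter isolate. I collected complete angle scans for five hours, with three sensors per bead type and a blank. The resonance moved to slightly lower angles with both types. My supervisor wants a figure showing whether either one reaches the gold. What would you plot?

Plot the change in reflectivity at the dip minimum against time. Fit a small window around each dip, without normalising the curves separately, and take ΔR = R(t) − R(injection). Subtract the blank's ΔR and show the spread across sensors. The bead with the faster, larger sustained rise is your stronger candidate.

This works because beads within a few hundred nanometres of the gold scatter light and make the dip shallower. They also tend to raise the angle, but a loosening biofilm can outweigh that for something like eight hours. At five hours, your downward shifts could accompany either success or failure. If you add a panel of ΔR against angle change, look for upward movement even when the trace heads left.

I would skip the little waveguide feature near the total internal reflection edge, as it can disappear in films this thin.

The evidence behind this is narrow, so check the timing for your isolate with a 24–48 hour run. Get confocal stacks too, because a rearranged matrix can also lift the minimum.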